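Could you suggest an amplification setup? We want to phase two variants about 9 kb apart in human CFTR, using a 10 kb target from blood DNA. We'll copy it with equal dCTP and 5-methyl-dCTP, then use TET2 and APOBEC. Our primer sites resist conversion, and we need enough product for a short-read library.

You need end-to-end copies of something long whose base composition you have just altered. Fixing information in a molecule doesn't ensure that it can be multiplied, and partial copies cannot connect its two ends.

With your converted target, an ordinary dNTP mix may give little or no full-length product, so the link between the variants would be lost.

Use 5-methyl-dCTP again in this PCR. It can rescue amplification, although the reason is unknown and the evidence comes from one region. Choose a long-range enzyme that reads uracil and incorporates the analogue. In 50 µl, start with 100 µM each of dCTP and 5-methyl-dCTP, 200 µM each of dATP, dGTP and dTTP, about 2 mM magnesium and 0.3 µM of each primer. Extend at 65–68 °C for 10–15 minutes, include a standard-dNTP control, and take the fewest cycles that give enough 10 kb product.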